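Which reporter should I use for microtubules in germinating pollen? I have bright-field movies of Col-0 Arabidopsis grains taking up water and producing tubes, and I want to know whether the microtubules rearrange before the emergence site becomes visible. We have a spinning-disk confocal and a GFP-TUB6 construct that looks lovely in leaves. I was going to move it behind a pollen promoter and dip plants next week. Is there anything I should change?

**Best answer:** Build LAT52::mCherry-MBD, which puts the fluorophore on the N-terminus of the MAP4 microtubule-binding domain. It labels both grains and tubes.

Your leaf reporter would probably give an even glow at the very stage you care about. Tagged tubulins stay largely diffuse in Arabidopsis grains, including pollen isoforms expressed from native promoters in their own mutants. A stronger promoter is unlikely to help, and EB1 fusions fail too.

Check the domain's source before ordering, since conventional MAP4 is mammalian but the pollen marker has been described as Arabidopsis-derived. Transform wild type, pick a moderately fluorescent line with filaments in grains as well as tubes, and make it homozygous. Binding domains can bundle microtubules, so compare both stages with anti-β-tubulin staining of wild-type pollen. Germination, tube growth and fertility should be normal, and about 15 minutes in 1.5 μM oryzalin should remove the filaments.

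The evidence is limited and results differ between labs, so inspect pollen from your first transformants before committing to a line.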